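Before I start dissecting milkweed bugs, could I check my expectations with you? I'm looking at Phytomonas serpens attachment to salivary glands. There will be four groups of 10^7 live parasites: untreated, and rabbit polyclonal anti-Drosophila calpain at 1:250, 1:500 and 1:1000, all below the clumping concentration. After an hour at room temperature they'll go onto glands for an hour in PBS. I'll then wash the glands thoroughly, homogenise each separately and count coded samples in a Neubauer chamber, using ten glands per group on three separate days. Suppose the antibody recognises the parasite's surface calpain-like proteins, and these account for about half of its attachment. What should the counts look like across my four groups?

If calpain-like proteins account for half of attachment, blocking them completely should leave about half the untreated count. How closely each dilution approaches that floor depends on the antibody's concentration and affinity, so doubling the dose need not double the inhibition.

Rabbit antibody or other serum components could also reduce attachment nonspecifically or impair motility. At 0.1 to 0.4 per cent of the stock, and below the clumping concentration, this is unlikely to rival a twofold effect. Matched non-immune rabbit serum or IgG at the highest dose, with a motility check, would confirm that.

Sparse counts could blur the differences. One large Neubauer square holds 0.1 µl, so an illustrative 10,000 parasites in 50 µl gives only 20 per square. A small, fixed homogenate volume and enough squares to count roughly 100 parasites per gland would keep counting error well below the expected effect.

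The counts should therefore be highest in the untreated group and fall through 1:1000 and 1:500 to their lowest at 1:250. With untreated glands set at 100 per cent, a rough illustration is 75 to 90 at 1:1000, 60 to 75 at 1:500 and 50 to 65 at 1:250. Neighbouring doses may overlap, with the clearest contrast between untreated and 1:250. If 1:1000 already saturates the accessible proteins, all three treated groups will sit near 50 per cent.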